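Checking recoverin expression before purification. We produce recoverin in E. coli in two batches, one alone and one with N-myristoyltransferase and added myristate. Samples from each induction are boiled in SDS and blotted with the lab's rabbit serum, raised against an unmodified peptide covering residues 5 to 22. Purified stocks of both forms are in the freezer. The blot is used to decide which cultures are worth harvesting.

1. Keep transferase cultures that look negative. N-terminal peptide sera can almost completely miss myristoylated protein, even after denaturation and with Gly2 outside the immunogen.
2. Check both stocks by intact mass, because a useful modified standard must carry the extra 210 Da.
3. Blot matched dilutions and stain for total protein. Equal staining with weaker serum signal from myristoylated recoverin indicates masking. Evidence is limited, so each serum needs this test.
4. If masking appears, judge cultures with a distant-epitope antibody, which should see both forms.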